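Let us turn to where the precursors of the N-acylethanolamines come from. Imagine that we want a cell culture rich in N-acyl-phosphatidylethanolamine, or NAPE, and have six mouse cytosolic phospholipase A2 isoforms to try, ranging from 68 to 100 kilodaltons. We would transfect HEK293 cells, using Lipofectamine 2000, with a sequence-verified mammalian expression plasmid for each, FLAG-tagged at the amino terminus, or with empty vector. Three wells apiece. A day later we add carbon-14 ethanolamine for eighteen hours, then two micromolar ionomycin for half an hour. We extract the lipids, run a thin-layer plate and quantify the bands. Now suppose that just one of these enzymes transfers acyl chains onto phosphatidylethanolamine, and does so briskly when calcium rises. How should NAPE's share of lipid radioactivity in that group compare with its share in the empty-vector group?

Carbon-14 ethanolamine enters phosphatidylethanolamine through the CDP-ethanolamine pathway, and eighteen hours labels that pool well. N-acylation retains the labelled head group, so the enzyme would move radioactivity from a large phosphatidylethanolamine band into a normally faint NAPE band.

A construct that failed to make full-length protein would look inactive. However, expression of the one active isoform would have to fail almost completely, which is unlikely for a verified plasmid encoding a protein of this size in HEK293 cells. The small FLAG tag is also unlikely to disable it. An anti-FLAG blot would matter mainly for interpreting negative groups.

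Lipofectamine perturbs membranes, but the empty-vector cells receive it too. Ionomycin, admitting calcium from ordinary culture medium, also stimulates endogenous phospholipases and can injure cells, but the exposure is brief and shared by the controls, as is its solvent. To erase the difference, breakdown would have to remove NAPE almost as soon as a brisk, overexpressed enzyme made it. Partial conversion to N-acylethanolamine is much more plausible. NAPE survives ordinary solvent extraction and silica chromatography, running ahead of its precursor, and expressing it as a share largely cancels differences in cell number and label uptake.

NAPE's share of lipid radioactivity should therefore be clearly higher with the active isoform than with empty vector, as a rough estimate severalfold or more. The other five groups should remain near the empty-vector level.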